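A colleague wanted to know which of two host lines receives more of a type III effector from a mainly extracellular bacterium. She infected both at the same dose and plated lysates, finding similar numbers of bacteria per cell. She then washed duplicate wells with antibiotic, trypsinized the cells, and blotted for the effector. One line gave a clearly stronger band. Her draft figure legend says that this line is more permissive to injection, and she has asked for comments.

That legend could credit injection with a difference caused by uptake. Trypsin spares effector contained in or secreted by internalized bacteria, and host lines can differ severalfold in uptake of even a mainly extracellular species. Her colony counts pool internal and external bacteria, so neither matching them nor dividing by them settles the matter.

She should infect chamber slides using the blot's medium, dose, and duration, adding an earlier time point before cells round. She should label external bacteria with a surface antibody, then fix, permeabilize, and label all bacteria in a second color. Those with only the second color are internal. After scoring roughly 150 cells per condition across independent experiments, she can compare the between-line band ratio with the ratios of internal and of external bacteria per cell.

If the band follows the internal ratio, the legend should report greater cell-associated effector accompanying greater internalization. That is only a correlation and leaves room for an additional injection difference. If uptake is similar or negligible, her original interpretation remains reasonable.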